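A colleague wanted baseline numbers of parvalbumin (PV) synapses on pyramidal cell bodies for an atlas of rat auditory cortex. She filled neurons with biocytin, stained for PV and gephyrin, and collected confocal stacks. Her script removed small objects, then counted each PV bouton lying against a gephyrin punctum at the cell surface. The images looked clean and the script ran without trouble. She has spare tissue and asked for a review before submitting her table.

The table counts large, gephyrin-positive contacts, which may be well short of all PV synapses. In mouse neocortex, something like a fifth to a third of real inhibitory synapses on somata have no detectable gephyrin. Their boutons tend to be smaller, so her size filter works against the same population. Simply dropping the gephyrin requirement would let in boutons that brush this cell while synapsing on another.

Those proportions rest on little material, laboratories have not all agreed, and rat auditory cortex needs its own calibration. I recommend that she repeat the count as follows.

First, she should label filled cells in the spare tissue for PV, VGAT and the α1 subunit of the GABA-A receptor, keeping gephyrin in a fifth channel or companion series.

Second, she should reconstruct each soma and find every touching PV-positive, VGAT-positive bouton without looking at gephyrin. Rerunning this with different size filters will show what the original filter cost.

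Third, and most importantly, she should accept synapses on the basis of α1 lying between the bouton and the filled soma. This rule is not established for confocal images, so she should displace the receptor channel to estimate chance matches and pick her distance limit accordingly.

Fourth, she should step through each contact plane by plane and note whether gephyrin is detected. Strong puncta on nearby dendrites at that depth would argue against poor antibody penetration. She should not tune towards full overlap.

Fifth, the atlas should list appositions, receptor-confirmed synapses and the gephyrin-positive fraction for each neuron and rat. Scaling the old table by a mouse-derived factor would be unsound, since the fraction depends on cell and method.

Finally, she should examine a sample of gephyrin-negative contacts by serial electron microscopy or array tomography. Until then, her numbers should not be presented as absolute.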